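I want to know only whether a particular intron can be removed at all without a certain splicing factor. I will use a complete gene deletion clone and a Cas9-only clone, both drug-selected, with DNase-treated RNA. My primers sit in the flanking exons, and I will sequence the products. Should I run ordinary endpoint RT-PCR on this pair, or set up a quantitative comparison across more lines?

Best answer: A misprimed band could pass for spliced RNA, but your sequencing takes care of that.

Your reference is a selected clone, and a reference shifted towards the treated state makes effects look small. Such clones can make much less of a protein than their parents, so similar splicing in your pair could wrongly suggest that the factor normally has no influence.

But your question is answered within the knockout. If the correct junction appears there, the intron can be removed without the factor, however much the other clone contains. That clone merely shows that the PCR detects the product. Run the endpoint assay with the customary no-reverse-transcriptase tubes, and sequence any band of the spliced size.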